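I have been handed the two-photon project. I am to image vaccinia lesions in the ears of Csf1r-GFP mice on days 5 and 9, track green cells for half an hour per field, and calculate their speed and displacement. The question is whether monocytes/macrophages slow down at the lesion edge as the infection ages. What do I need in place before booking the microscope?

Most people would track everything green and perhaps confirm its identity with F4/80 on sections. That won't work for me. In this infection, for one virus strain at any rate, Ly6G+ cells are green and stain for F4/80 and CD68 on day 5. Nuclear shape won't help, since enriched preparations look mostly mononuclear. Worse, these cells build up after the monocytes and are the biggest green population beyond day 7. Mean speed could change between my sessions simply because I am following different cells.

I need matched ears on both days, stained for Ly6C and Ly6G (1A8), to learn how the live GFP+CD11b+ cells divide up. That gives me the mixture, but it cannot identify an individual track.

For that, a small dose of fluorescent anti-Ly6G in vivo is worth piloting. I would have to check that it labels cells within the lesion without depleting them or altering their movement.

I'll book the flow runs and labelling pilot first. If labelling holds up, I'll analyse Ly6G+ and Ly6G- tracks separately. Otherwise, I'll report "GFP+ cell" movement alongside each day's subset proportions.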